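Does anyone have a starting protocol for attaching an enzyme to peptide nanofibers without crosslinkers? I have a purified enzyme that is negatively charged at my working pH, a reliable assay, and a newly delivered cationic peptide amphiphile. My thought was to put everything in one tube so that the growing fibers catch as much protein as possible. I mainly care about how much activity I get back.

Grow the fibers separately, clear out the unassembled peptide, and then add your protein. An oppositely charged surface can often bind it without entrapment. Your one-tube approach exposes it to monomers, which can be inhibitory even when fibers are benign. New powder may be especially troublesome, as it has had little time to assemble in storage.

Start with 2.5–5 mM peptide in a buffer your enzyme likes. After a short sonication and three days on the bench, ultracentrifuge for an hour at roughly 400,000 g and 4 °C. Keep only the pellet and take it up in fresh buffer. Add several enzyme concentrations to equal portions, leave them for 16–20 hours at 4 °C, and spin again. Your yield is each resuspended pellet's total activity divided by that of an equivalent free-enzyme sample. Assay the supernatants to spot incomplete binding.

Evidence beyond RubisCO is thin, so run your assay with no peptide, fresh peptide, and an equal amount of cleaned fibers. If fresh peptide does no harm, one tube may be fine.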